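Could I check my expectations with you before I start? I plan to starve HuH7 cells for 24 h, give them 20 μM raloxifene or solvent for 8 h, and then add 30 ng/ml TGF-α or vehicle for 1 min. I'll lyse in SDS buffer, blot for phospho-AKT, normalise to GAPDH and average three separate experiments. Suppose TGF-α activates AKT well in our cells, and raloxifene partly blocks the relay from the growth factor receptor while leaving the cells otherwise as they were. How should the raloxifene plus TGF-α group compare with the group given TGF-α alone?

Normalising to GAPDH means a fall in total AKT would look like reduced phosphorylation, so could that happen here? AKT is a fairly stable protein, and losing much of it in 8 h would need accelerated degradation or real cell injury. You are supposing that raloxifene leaves the cells otherwise unchanged, which excludes both, so the ratio should track signalling. One minute is early, but receptor signalling is fast, and you are assuming a good response. I'd therefore expect raloxifene plus TGF-α to give a lower phospho-AKT/GAPDH ratio than TGF-α alone. Because the block is partial, it should still sit above both the solvent and raloxifene-only baselines.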